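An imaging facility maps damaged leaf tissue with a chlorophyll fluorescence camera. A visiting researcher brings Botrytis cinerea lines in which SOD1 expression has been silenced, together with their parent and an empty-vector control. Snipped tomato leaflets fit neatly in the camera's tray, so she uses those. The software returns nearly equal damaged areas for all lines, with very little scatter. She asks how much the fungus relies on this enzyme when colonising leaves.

**Question 1. Do these precise measurements show that the enzyme matters little?**

They show that only for snipped tomato leaflets. This tissue can hide detoxification defects that emerge on attached leaves of other hosts, and a better camera cannot recover a difference the tissue never expresses. Evidence for the host ranking is sparse and comes from deletions, so she should pilot it with her lines. Imaging attached and detached leaves of one species would help separate detachment from species.

**Question 2. How should she redesign the work?**

She first verifies silencing, agreement among independent lines, and normal germination and growth without stress. The crucial change is to test every line at once on tomato and on intact bean, Nicotiana benthamiana and Arabidopsis plants. She needs three runs, five plants per host and at least three inoculations per plant and line.

She uses 100,000 conidia/mL, ungerminated because germlings tolerate oxidants better. Tomato and bean get 20 µL drops in Gamborg's B5 with 25 mM glucose. For Arabidopsis, the B5 contains 50 mM glucose and 0.3% agar. On N. benthamiana, water-agar plugs carrying spores sit over 10 µL of the bean medium.

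After imaging at 48–60 hours, she subtracts the droplet area, divides by the parental mean for the same host and run, and counts how often lesions form. She models line, host and their interaction, accounting for run and plant. If the interaction is supported, each host gets its own estimate. Negative conclusions apply only to the assays performed.

**Question 3. What would show that plant oxidants cause a defect?**

She infects normal and RBOHD-impaired Arabidopsis, preferring an activation-impaired line because the knockout alters growth and defence hormones. Larger lesions alone are insufficient, since the parent benefits a little too. She computes R = (silenced/parent on impaired plants) / (silenced/parent on normal plants) and its confidence interval. R above one supports preferential rescue, although complete recovery is unlikely.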